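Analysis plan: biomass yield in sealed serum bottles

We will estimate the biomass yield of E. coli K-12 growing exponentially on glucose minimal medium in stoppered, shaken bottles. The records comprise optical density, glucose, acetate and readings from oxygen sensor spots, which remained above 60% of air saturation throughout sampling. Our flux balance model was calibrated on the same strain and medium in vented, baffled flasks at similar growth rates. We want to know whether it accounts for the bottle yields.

The oxygen readings show that these cultures stayed aerobic despite the stoppers. Had they become anaerobic, we would replace the fitted ATP maintenance, which totals some 70 mmol/gDW/h in fast aerobic growth but only some 20, largely irrespective of growth rate, in fermentation.

We will therefore retain the existing parameters, permit oxygen uptake, impose the measured glucose and acetate rates, and maximize growth. Because maintenance estimates are inconsistent across laboratories, we will check the predicted yield against the biomass formed per gram of glucose in each bottle.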